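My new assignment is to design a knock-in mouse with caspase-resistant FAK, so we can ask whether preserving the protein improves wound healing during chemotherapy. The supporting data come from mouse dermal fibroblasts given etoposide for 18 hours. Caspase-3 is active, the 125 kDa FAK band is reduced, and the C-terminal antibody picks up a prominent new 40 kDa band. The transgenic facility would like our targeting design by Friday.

This whole mouse depends on FAK being cut, which these data do not establish, even with active caspase-3. Etoposide can induce FRNK, a 40 kDa C-terminal protein with its own internal promoter, while FAK is lost separately. Our mutation might prevent neither event.

I will postpone the design and treat fibroblasts lacking full-length FAK, first checking that their upstream disruption leaves FRNK's transcription unit intact. If the band still appears, it is no fragment, and FAK's decline needs its own explanation. If it requires FAK and disappears with verified caspase inhibition, I will map the site and design the allele.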